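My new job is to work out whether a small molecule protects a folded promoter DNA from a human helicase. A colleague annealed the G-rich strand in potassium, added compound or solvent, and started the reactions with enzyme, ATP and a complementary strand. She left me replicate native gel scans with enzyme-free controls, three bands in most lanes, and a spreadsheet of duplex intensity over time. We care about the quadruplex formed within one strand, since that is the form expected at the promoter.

Duplex looks identical whether its strand came from an intramolecular or an intermolecular quadruplex. If the third band is intermolecular, the compound could suppress product just by protecting that form, with the monomer never opening in either condition. So I'll return to the scans, assign the bands against markers, and divide each by total lane signal. From the monomer fraction m, I'll compute U = 1 − m(t)/m(0) for compound, solvent and their controls. Unless the enzyme depletes m in solvent beyond its control, I have no detectable monomer unfolding for the compound to block.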